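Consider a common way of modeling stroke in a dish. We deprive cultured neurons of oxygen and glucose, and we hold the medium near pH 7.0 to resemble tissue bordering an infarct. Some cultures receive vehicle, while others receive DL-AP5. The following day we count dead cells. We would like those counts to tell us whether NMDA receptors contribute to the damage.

If the drug fails to protect, you cannot yet dismiss those receptors. Neurons also carry the acid-sensing channel ASIC1a, which glutamate, aspartate, NMDA and AMPA potentiate near pH 7.0. So does the L-isomer in your antagonist. Whether that cancels protection has not been directly shown, but you can avoid the risk by using 50 µM pure D-AP5.

Changing bottles is only half the job. Even blockers with no direct action on ASIC1a can raise extracellular glutamate severalfold during deprivation and worsen death through that channel.

So run four groups: vehicle, D-AP5, 100 ng/mL of the ASIC1a inhibitor psalmotoxin-1, and both drugs together. Measure glutamate in each medium. Match pH within 0.02 units after adding the drugs, because an error of 0.1 can imitate the entire potentiation. If D-AP5 protects only when ASIC1a is inhibited, that suggests an NMDA receptor contribution was being masked.

The evidence here is still narrow, so compare the separate isomers in your own cultures before drawing conclusions from the racemate.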